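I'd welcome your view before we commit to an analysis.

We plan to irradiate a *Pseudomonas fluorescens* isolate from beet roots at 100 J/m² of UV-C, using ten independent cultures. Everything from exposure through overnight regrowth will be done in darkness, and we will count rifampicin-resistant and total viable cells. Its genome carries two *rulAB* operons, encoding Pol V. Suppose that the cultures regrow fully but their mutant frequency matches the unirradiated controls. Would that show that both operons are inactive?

Most people would first worry about light-driven repair erasing the UV damage, but working in darkness takes care of that.

My concern is that you sample the response at just one intense setting. A treatment that helps in moderation can set off an opposing process when intensified, so that the trend reverses. In preparing plasma, a moderate spin removes platelets that inflate a lipid measurement, whereas a long, hard spin nudges the reading back up, possibly through release from red cells.

Your opposing process is probably killing. Mutants must live to be counted, and a full overnight culture hides how few cells founded it. You could end up declaring working genes inactive.

So no, it wouldn't show that. Strains with two or three Pol V operons can be quite UV-sensitive, and can give little or no induction at 100 J/m² but tens of times the background at 5 J/m². Few strains have been examined, so don't assume that 5 is your optimum. Split each culture across 0, 2, 5, 10, 20 and 100 J/m², and plate for survival before regrowth. If induction appears, use deletion and complementation to test whether those operons are responsible. Until the low doses are tested, report a flat result as inconclusive.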